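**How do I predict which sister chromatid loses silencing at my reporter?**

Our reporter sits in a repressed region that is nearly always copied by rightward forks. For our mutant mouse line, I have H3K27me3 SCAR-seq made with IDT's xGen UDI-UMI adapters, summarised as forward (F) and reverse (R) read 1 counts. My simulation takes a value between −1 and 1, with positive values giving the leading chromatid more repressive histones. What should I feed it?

**Accepted answer:** Libraries built with those adapters reportedly read the strand opposite the newly synthesised one. At rightward forks, the nascent leading strand is forward, so its signal lands in R. Feed your simulation **(R − F)/(R + F)**, provided nothing has already swapped the counts. The familiar (F − R)/(F + R) would predict derepression on the wrong sister.

Published support amounts to a brief methods note, so first score MCM2-2A H4K20me2 using the same kit and code. It should come out positive wherever forks move rightward. If it is negative, your orientation is inverted.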